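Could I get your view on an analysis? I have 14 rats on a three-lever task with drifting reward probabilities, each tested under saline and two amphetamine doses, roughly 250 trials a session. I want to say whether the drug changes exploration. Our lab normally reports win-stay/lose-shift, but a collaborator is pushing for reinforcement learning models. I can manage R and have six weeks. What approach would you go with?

I'd use one small hierarchical reinforcement learning model as the main analysis and report win-stay/lose-shift alongside it. Win-stay/lose-shift alone can't tell you whether extra switching reflects noisier choice, altered learning or less perseveration, and amphetamine could affect all three. Your roughly 10,500 trials are enough to fit it, though 14 rats will leave small effects uncertain.

Start with Q-learning with a learning rate, inverse temperature and stickiness. Fit all sessions together, with rat-level baselines and within-rat dose effects on each parameter. Treat dose as a factor, since amphetamine effects needn't be monotonic, and name the change in inverse temperature as your primary outcome beforehand.

I'd spend the time like this:

- In week 1, plot the usual measures and fit a mixed logistic regression in lme4, predicting staying from previous reward, dose, their interaction and session order.
- In weeks 2 and 3, build the model with cmdstanr, adapting hBayesDM's bandit code. Simulate your design and check that a drug effect placed on one parameter is recovered on that parameter.
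- In week 4, fit the real data and compare a few variants. Forgetting of unchosen values often helps with rats, and separate win and loss learning rates are useful if the drug mainly affects lose-shift. Compare previous-choice stickiness with a decaying trace of all past choices, with dose effects on its weight and update rate, and see whether your conclusion holds. Try a Kalman filter with an uncertainty bonus only if your claim concerns information seeking. Include the trace there, since unmodelled repetition resembles uncertainty avoidance and could mask a drug effect on the bonus.
- In weeks 5 and 6, check that simulated rats reproduce your win-stay/lose-shift results at each dose, then write up.

If recovery is poor, fall back on a regression using the last five choices and outcomes, which still helps separate reward sensitivity from repetition.

Look at omissions, latencies and lever bias early, because stereotypy or disengagement at the high dose can distort every parameter. A lower inverse temperature strictly means that choices depend less on learned value, so calling it exploration is most convincing when the rats still complete trials and collect rewards promptly.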